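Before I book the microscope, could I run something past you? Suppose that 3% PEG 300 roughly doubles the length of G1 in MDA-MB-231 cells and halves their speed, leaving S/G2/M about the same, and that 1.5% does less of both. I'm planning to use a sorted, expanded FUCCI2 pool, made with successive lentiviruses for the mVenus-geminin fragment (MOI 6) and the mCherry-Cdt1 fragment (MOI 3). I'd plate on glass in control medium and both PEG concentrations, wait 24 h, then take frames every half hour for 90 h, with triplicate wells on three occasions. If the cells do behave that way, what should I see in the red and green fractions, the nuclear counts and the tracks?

I picture a cell landing in PEG, shrinking within minutes and recovering some volume over hours. By the first frame it has spent a day there, and the PEG remains, so I'm watching its sustained response.

Could carrying two reporters distort that? The fragments are degradation tags lacking the full proteins' activities, and an expanded pool averages over insertion sites. Any burden is shared by all conditions and would have to alter osmotic sensitivity substantially, which seems unlikely. Later, the cell may meet crowding, which would lengthen G1 in controls first, but sparse seeding handles that.

So I expect your effects to show directly. Assuming roughly 12 hours of G1 and 15 of S/G2/M, the cycle lengthens from 27 to 39 hours. The red fraction, including briefly dark newborn cells, should rise from roughly 50% to 70%, with green falling correspondingly, although each green episode lasts as long as before. Counts should rise roughly fivefold over 90 hours, against tenfold in uncrowded controls. Tracks should cover half the path length per hour, with red stretches lasting twice as long. The 1.5% wells should fall in between, and I would book the microscope.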